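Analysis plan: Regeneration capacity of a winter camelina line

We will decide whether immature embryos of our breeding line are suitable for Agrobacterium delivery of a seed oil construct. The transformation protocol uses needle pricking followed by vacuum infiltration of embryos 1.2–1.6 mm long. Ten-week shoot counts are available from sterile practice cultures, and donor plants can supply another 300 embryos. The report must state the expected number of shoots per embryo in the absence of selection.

The primary estimate will come from new embryos that are both pricked and inoculated, then grown without hygromycin. Practice cultures cannot supply an upper bound, because inoculation may raise yield twofold or more after pricking despite having no effect alone. As support for this is preliminary, we will assign three dishes of 20 embryos each to no treatment, pricking, inoculation, both, and pricking with mock inoculation. With dishes as replicates, we will analyze ten-week shoots per starting embryo and estimate the interaction as (both − pricked) − (inoculated − untreated).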